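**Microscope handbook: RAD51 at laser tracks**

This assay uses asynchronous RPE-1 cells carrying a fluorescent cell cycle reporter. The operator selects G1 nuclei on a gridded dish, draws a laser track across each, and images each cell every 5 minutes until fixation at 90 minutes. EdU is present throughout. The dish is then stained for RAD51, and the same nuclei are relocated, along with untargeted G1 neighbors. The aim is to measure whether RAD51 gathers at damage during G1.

Analyze these dishes by direct comparison with the untargeted cells.

1. Match each stained nucleus to its recording. When phase is known only at fixation, apparent G1 responders may be daughters of cells damaged in G2 or mitosis, and a parallel culture with division blocked is needed. Here each cell was in G1 when targeted and was followed until fixation, so that source is absent and no drug is required.
2. Remove EdU-positive nuclei from both groups, because they have begun replication and may recruit RAD51 as S phase cells.
3. Divide the mean RAD51 intensity along the track by that in the rest of the nucleus. This allows for differences in staining between cells.
4. Repeat the measurement along a mock track in untargeted G1 nuclei, and subtract their average ratio. This removes enrichment that arises without damage.
5. Summarize three independent experiments, since cells sharing a dish are not independent replicates. Report reproducible enrichment as recruitment within G1, without claiming that recombination was completed.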